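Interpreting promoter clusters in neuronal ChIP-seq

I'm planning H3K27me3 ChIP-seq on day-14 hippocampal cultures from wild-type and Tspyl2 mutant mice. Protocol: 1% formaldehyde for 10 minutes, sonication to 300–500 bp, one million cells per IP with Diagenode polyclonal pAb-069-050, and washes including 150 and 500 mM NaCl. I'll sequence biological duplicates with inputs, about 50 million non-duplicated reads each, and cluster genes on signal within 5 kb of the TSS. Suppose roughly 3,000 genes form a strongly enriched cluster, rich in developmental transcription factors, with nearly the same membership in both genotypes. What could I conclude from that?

ChIP-seq measures where an antibody recovers chromatin above input, averaged over the cells in the culture. Polycomb repressive complex 2 lays down H3K27me3 in broad domains over CpG-rich promoters, particularly those of silenced developmental regulators. Your fragment size, depth and 5 kb window suit that kind of signal.

The assignment does rest on the antibody, which could in principle bind H3K27me2 or the similar sequence around H3K9me3. To create this cluster, though, those marks would have to be concentrated at these promoters. H3K27me2 is spread diffusely across much of the genome, and H3K9me3 lies mainly over repeats and zinc-finger gene clusters. Neither would produce strong enrichment at thousands of promoters rich in developmental transcription factors. Minor cross-reactivity might move a few borderline genes, and would be shared by both genotypes, so it doesn't alter the reading.

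You could conclude that these roughly 3,000 genes are the H3K27me3-marked Polycomb targets in your cultures, and that Tspyl2 is not required to establish or maintain the overall set. Both the number and the gene types are what you would expect, and most of these genes should be silent or weakly expressed.

Shared membership describes which promoters are marked, so their levels could still differ between genotypes. The natural next analysis is to compare signal gene by gene within the cluster, looking for changes consistent across both replicates.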